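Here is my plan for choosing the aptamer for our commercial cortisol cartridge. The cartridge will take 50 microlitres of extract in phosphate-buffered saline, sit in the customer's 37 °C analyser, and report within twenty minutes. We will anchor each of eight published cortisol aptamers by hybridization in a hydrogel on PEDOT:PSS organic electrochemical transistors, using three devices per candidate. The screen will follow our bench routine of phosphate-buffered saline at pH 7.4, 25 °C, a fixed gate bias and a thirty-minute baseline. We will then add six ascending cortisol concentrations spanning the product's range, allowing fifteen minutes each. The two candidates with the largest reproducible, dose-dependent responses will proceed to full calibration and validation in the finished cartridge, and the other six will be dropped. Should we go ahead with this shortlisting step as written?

The shortlist is useful only if the best candidates on the bench are also the best in the cartridge, because later validation cannot recover the six that were dropped.

The buffer and concentration range already match the product. Three devices per candidate should expose large differences, and a common gate bias is reasonable for devices of one design. The 50 microlitre sample could be depleted of cortisol by binding, but aptamer loading can be adjusted later.

Temperature is harder to dismiss. The screen runs at 25 °C and the product at 37 °C, and folding, cortisol binding and anchor stability all change with temperature in a sequence-dependent way. If the signal comes from cortisol displacing the aptamer from its anchor, a loosely held candidate could win at 25 °C yet detach spontaneously at 37 °C. A tightly held one could look unresponsive on the bench yet switch well when warm. The ranking could therefore change, which calibration would not repair.

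Timing also matters. Six fifteen-minute additions take 6 × 15 = 90 minutes, with concentration rising alongside elapsed time. Steady strand loss or hydrogel drift could then resemble a reproducible dose response, particularly when warm. Fifteen minutes per reading does fit the twenty-minute limit, while the need for a thirty-minute baseline is probably a shared device problem that cartridge development must solve.

The step should therefore not proceed as written. Run the same screen at 37 °C, including the baseline, with prewarmed solutions and covered wells, and choose the two candidates from those results. As one precaution, give each device two buffer-only additions on the same schedule before cortisol, and count only responses clearly exceeding that drift.

Response sizes are very likely to change on warming. Whether the top two would change is uncertain, but heating the screen costs little compared with discarding the aptamer that works best in the customer's analyser.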